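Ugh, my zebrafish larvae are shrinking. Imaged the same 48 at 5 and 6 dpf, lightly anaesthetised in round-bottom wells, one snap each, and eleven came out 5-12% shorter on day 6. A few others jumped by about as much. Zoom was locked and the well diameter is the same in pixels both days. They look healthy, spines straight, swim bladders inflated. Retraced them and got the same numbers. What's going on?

They're most likely tilted. In a round-bottom well, a larva can lie head up or head down, especially once the swim bladder inflates, and the camera sees only its projected length. A tilt of 18 to 28 degrees takes off 5 to 12% and is easy to miss in a single snap. The ones that jumped were probably tilted on day 5, since real growth is only a few percent a day at this age.

To check, image a few of the shrinkers five times each, nudging them between snaps. If lengths swing by a similar amount within minutes, it's positioning.

For the next run:

- Lay each anaesthetised larva on its side on a flat agarose pad with minimal water, or in 3% methylcellulose. If they still drift, use about 1% low-melting-point agarose.
- Shoot only when the eyes overlap and the snout and tail are both sharp.
- Take three images, repositioning between them, and redo any fish whose lengths differ by more than about 2%. Use the flattest view, usually the longest, since tilt only shortens.
- Measure from snout to notochord tip, since the fin edge is easy to lose.

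Your existing lengths probably run short on both days. I wouldn't use the pairs for individual growth, or drop just the eleven, which would bias growth upwards. If you still have the fish, reimage them flat for a fresh baseline, and allow two or three days between measurements so that growth stands clear of the noise.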